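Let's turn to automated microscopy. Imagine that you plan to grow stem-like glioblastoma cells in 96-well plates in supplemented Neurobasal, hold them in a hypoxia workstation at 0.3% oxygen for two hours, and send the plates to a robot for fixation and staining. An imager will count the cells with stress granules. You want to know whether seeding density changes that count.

Start with pyruvate-free DMEM, in your normoxic plates too, and fix the instant hypoxia ends. Why? Neurobasal may block granules at every density, and 15–30 minutes waiting for the robot can erase any that form. In that DMEM, U3024 and U251 cells make granules within one to two hours below 1% oxygen. We know that for flushed chambers, so confirm it on one plate with your cells and workstation. And if a growth-medium plate ever looks empty, rerun it in pyruvate-free DMEM before you call the cells unresponsive.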